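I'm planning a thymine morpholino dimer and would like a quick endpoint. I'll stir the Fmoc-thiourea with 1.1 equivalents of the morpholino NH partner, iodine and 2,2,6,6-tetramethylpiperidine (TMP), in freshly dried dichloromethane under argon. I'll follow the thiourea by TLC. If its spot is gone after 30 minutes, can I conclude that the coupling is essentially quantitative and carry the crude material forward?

Most people would worry about water making the urea, but your solvent and atmosphere are dry.

The weak point is that you are watching a supply disappear without seeing who receives it. If there are two recipients, it can run out while the intended one goes short. On a test strip using one antibody for both detection and capture, surplus detector can dim the line, probably by occupying sites that capture requires.

Your thiourea becomes a carbodiimide, and TMP shares it with the morpholino. The missing spot would overstate your yield, and you would carry forward adducts and unreacted amine.

TMP is a secondary amine that attacks here despite its bulk, and its adducts are the chief side products. Swap it for N-ethylmorpholine, which cannot be trapped as a stable guanidine. Start with 10–20 equivalents, since a large excess boosts the yield and spares Fmoc, and add the thiourea last. When the spot has gone, confirm the product at thiourea + amine − 33.99 Da, then purify it and measure the yield.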